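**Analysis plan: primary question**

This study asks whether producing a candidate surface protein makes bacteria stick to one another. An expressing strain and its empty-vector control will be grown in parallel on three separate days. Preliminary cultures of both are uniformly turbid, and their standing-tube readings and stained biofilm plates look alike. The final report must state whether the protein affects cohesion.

Ordinarily, matching settling and biofilm results would be read as no effect, but both can miss attachments that require tight packing. We will therefore centrifuge density-matched cultures, keep each pellet intact beneath its supernatant, and roll the tubes gently, starting at 33 rpm. We will follow OD600 at the top for two hours and compare areas under the curves, with independent experiments as replicates. A smaller area indicates slower dispersal. We will declare no effect only with confirmed surface display and a confidence interval for the difference inside a prespecified margin.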